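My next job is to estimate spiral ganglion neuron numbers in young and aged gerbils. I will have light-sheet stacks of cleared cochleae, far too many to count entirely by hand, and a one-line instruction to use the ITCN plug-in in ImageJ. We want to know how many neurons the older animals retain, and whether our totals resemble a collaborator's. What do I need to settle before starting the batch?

First I need to know which ITCN I have, because two downloads share the name. In confocal images of cleared, autofluorescent guinea pig cochleae, the ImageJ-website one, which shows no threshold setting, averages about 1.6 times a person's neuron count. The UC Santa Barbara one at threshold 0.1 comes close to hand counts on average. A gap like that could pass for age-related loss.

So I'll install the Santa Barbara download, look for its threshold field and enter 0.1.

Neither the size of the overcount nor the accuracy of 0.1 is established for gerbils or light-sheet optics, so I need my own check. I'll choose areas spanning the cochlear turns in young and aged animals, have them counted by hand blind, and divide each automated count by its manual partner. Ratios consistently well above 1 would tell me my numbers are inflated.

I also need our collaborator's version and threshold before putting our totals side by side. I'll ask today, record my own, and run the manual comparison ahead of the full batch.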